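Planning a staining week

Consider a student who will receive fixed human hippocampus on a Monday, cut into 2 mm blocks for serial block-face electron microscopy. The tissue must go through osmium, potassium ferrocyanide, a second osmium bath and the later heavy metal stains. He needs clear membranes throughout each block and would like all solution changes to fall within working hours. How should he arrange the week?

He should choose a protocol validated for 2 mm human brain and fit his calendar around it. Above all, the ferrocyanide bath should not be squeezed or stretched for convenience.

Squeezing it into 90 minutes saves a day but can leave staining gradients. Using it as a holding solution is also unwise, because it extracts osmium from the surface inward and, over many days, can reduce tissue to fragments. A bath of 17–22 hours at room temperature, followed by more osmium, can nevertheless yield excellent contrast throughout. Some loss of metal is compatible with a good final image.

Calculation is no substitute here. The relation t₂ ≈ t₁(x₂/x₁)², between time t and penetration depth x, is a useful guide to the first osmium bath and should not be assumed for ferrocyanide.

One workable schedule uses 0.15 M cacodylate at room temperature for the first four steps.

1. On Monday at 11:00, place the blocks in 2% OsO4 for 22 hours.
2. On Tuesday at 09:00, give four rinses of 30 minutes each.
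3. On Tuesday at 11:00, begin 22 hours in 2.5% potassium ferrocyanide.
4. On Wednesday at 09:00, begin 6 hours in 2% OsO4.
5. From Wednesday at 15:00, continue with the protocol's remaining stains, dehydration and embedding.

If the anatomy calls for blocks that no validated protocol covers, the first run should go to spares of that size. Process them fully and identically, except for ferrocyanide times of 1.5, 6, 12, 18 and 24 hours, then compare margins and interiors by electron microscopy. A weak interior calls for confirming osmium penetration and trying longer. A pale or damaged margin calls for checking the later osmium and trying shorter. Retain a time that suits both, or else change protocols. When such a run is impossible, trim to a validated size.

This student's blocks are already 2 mm, so he can start on Monday and follow the protocol to its end.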